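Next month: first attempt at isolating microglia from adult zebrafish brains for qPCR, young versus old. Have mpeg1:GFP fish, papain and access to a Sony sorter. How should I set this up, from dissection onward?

Plan around the fact that adult mpeg1:GFP also labels B cells, so a changing cell mixture could masquerade as aging. I'd pilot this on spare fish:

1. Pool three brains per sample, aiming eventually for five sex-matched pools per age. Process both ages each day.
2. Euthanize, dissect into cold HBSS, and remove adherent tissue and blood.
3. Mince and digest in 1 mL of activated papain at about 20 U/mL with DNase I for 20 to 30 minutes at 28 to 30°C, triturating gently every ten minutes.
4. Wash in cold buffer with 2% FBS, filter at 40 µm and spin at 300 g for five minutes. If myelin is heavy, pellet all samples through 30% Percoll.
5. Use the 100 µm chip, gating DAPI-negative, GFP-positive singlets against nontransgenic brain. Exclude the low-scatter lymphocytes.
6. Sort equal numbers, ideally 2,000 or more, directly into RLT Plus. Use a micro RNA kit with DNase treatment.
7. Normalize to two validated references, such as eef1a1l1 and rpl13a. Check apoeb and p2ry12 for microglia, cd79a for B cells and elavl3 for neurons.

Include an old nontransgenic control, because autofluorescence rises with age. If yields are low, pool more brains or preamplify the cDNA. If B cells persist, consider a p2ry12 reporter.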